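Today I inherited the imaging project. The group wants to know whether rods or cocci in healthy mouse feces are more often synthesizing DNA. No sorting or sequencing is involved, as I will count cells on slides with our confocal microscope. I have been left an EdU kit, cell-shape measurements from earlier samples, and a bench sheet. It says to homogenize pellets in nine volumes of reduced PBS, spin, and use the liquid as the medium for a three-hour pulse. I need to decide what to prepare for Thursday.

I should make the pulse medium half fecal supernatant and half reduced brain heart infusion broth with hemin. Tenfold-diluted supernatant by itself gives essentially no EdU labeling, probably because it cannot sustain replication. That failure occurs in the tube, so a microscope will be no more help than a cytometer. I could photograph hundreds of dark fields and wrongly call both shapes inactive.

Working anaerobically, I will dilute washed cells 1:10 into the mixture and give them 20 µM EdU for three hours at 37°C. Then I will fix in 40% ethanol, click with 5 µM far-red azide, wash and counterstain with SYBR Green. For each shape, I will divide positives by all DNA-stained cells and subtract the corresponding fraction on a clicked no-EdU slide.

The mixture should label about as well as pure broth, but support for that is narrow, so I want a pure-broth slide too. If only that slide lights up, I will suspect my medium. My figure legend must say replication potential in this medium, and note that dark cells may still be replicating.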